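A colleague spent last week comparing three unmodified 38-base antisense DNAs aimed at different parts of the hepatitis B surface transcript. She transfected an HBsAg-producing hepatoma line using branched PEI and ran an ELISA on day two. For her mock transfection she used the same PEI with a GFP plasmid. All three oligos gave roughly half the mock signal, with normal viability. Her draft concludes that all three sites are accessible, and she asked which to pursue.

These data do not yet show that any site is accessible. A halving is about what branched PEI can produce when loaded with non-targeting DNA of this length. PEI carrying a plasmid does not share that activity, which makes the GFP mock a misleading reference. Good viability is expected under either explanation.

She should repeat the comparison with an irrelevant 38-base strand, keeping backbone, strandedness, amount and polymer-to-DNA mass ratio identical. If it also suppresses HBsAg, she should keep it as the baseline, since another scramble will probably behave similarly. Each candidate's specific effect is then 1 − (candidate HBsAg ÷ irrelevant-strand HBsAg). Equal readings mean no demonstrated targeting. Because this treats the effects as multiplicative, untreated values belong in the report too.

A dilution series should include the irrelevant strand, though dilution may not clear the background. Its size is poorly established across cell lines and needs measuring in hers. The site to pursue is one whose oligo reduces the transcript against that baseline and remains active in another carrier with confirmed fluorescent-oligo uptake.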